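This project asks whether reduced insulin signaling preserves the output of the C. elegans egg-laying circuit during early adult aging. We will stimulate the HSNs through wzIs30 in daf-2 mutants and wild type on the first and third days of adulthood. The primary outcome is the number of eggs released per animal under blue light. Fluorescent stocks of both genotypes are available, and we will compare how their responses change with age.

Some animals homozygous for wzIs30 have abnormal HSNs from development onward, whereas heterozygotes have morphologically normal, light-responsive neurons. Giving both groups two copies would control for this only if they were equally susceptible. Otherwise, a developmental difference could be misread as a difference in circuit function. All analyses will therefore use heterozygotes.

**Parents.** We will build and genotype four strains: daf-2 and wild type, each either homozygous for wzIs30 or free of it. All will be homozygous for lite-1(ce314), to remove blue-light avoidance, and lin-15(n765ts), which the transgene rescues. Rearing conditions will be identical and will permit daf-2 larvae to reach adulthood.

**Crosses.** Within each background, transgenic males will be mated to nontransgenic hermaphrodites. Only YFP-positive late L4 hermaphrodites will be enrolled, which excludes self progeny. Every replicate will begin with new crosses, because selfing regenerates homozygotes.

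**Assay.** Separate cohorts of about 20 animals per genotype and age will receive all-trans retinal for the 24 hours before testing. Parallel cohorts will receive none. We will count eggs during 60 seconds of illumination.

**Anatomy.** HSN cell bodies, processes and vulval synapses will be scored by YFP in both genotypes at both ages, and in any rescue line added later.

**Exclusions.** Bloated animals will be retained. Removing them could bias the comparison if genotype or age itself affects egg retention.

**Analysis.** We will compare the change in egg count with age between genotypes, and report latency, nonresponder fraction and morphology alongside it. If HSNs remain abnormal in a group, its lower output will not be attributed to signaling alone.

**Limitations.** Evidence for damage by the transgene is qualitative, and its frequency, mechanism and effect on counts are unmeasured. We do not know whether daf-2 alters susceptibility. We will check by comparing morphology and baseline egg retention at both transgene doses in each background.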